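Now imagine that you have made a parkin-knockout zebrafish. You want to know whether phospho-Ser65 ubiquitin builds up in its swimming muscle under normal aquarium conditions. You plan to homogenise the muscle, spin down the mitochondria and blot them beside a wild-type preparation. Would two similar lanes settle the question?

Those lanes come from whatever survives your preparation. In untreated flies lacking parkin, crude mitochondrial fractions look nearly normal, even though whole-animal lysate is loaded with phospho-ubiquitin. Your fish could mislead you likewise.

So divide the muscle from each genotype. Homogenise half straight into cold RIPA with protease and phosphatase inhibitors, and fractionate the rest. Run equal protein on the same membrane and take one exposure. Does a mutant excess in lysate survive in the fractions? Until you have seen that it does, base your answer on the lysate.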